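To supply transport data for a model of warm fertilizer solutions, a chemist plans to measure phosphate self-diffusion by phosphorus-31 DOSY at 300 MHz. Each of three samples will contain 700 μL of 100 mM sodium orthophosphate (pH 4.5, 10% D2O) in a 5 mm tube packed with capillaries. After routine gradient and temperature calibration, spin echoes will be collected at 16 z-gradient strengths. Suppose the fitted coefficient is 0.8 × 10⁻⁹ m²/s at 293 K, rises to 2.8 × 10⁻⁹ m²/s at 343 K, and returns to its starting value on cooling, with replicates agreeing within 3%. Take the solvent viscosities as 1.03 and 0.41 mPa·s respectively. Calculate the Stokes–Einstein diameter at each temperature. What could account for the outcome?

Let's write d = kT/(3πηD). At 293 K we get 0.52 nm, and at 343 K we get 0.44 nm. An unchanged diameter would predict 2.35 × 10⁻⁹ m²/s when hot, so we have a 19% excess to explain, well beyond the 3% scatter.

We follow the phosphate from the bottle. At pH 4.5 it dissolves almost entirely as hydrated H₂PO₄⁻, with some transient sodium pairs and phosphate dimers. Warming to 343 K barely changes its protonation, and it will neither precipitate nor condense appreciably. Recovery on cooling also argues against lasting chemical change or evaporation.

Next it sits in a heated tube, where convection could carry it along and mimic faster diffusion, also reversibly. For an assumed diffusion delay of 0.1 s, we would need a velocity spread of roughly 0.1 mm/s. An open 5 mm tube can reach that, but this one is packed with capillaries. Buoyant flow falls steeply with channel width, and we would expect roughly micrometres per second here, far too little. The channels are still much wider than the roughly 25 μm diffusion distance, and their walls run along the gradient, so restriction is negligible too.

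Finally the phosphate contributes to the echo. Rapidly exchanging forms give a population-weighted coefficient, while any large, slowly exchanging assemblies would relax away and be left out. Our diameter therefore describes the mobile phosphate, converted through a continuum equation that is only approximate for something barely larger than water.

So we report apparent diameters of 0.52 and 0.44 nm, a reversible decrease of about 16%. The likeliest reading is that phosphate really moves faster than viscosity scaling predicts, through weaker hydration and local friction, less ion association, or both. These data cannot separate those causes. For the model, we use the measured coefficients at this composition.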